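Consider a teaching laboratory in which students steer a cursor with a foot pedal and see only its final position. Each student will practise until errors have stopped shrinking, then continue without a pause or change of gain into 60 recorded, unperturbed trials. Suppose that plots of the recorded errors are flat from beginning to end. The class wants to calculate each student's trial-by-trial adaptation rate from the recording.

Fit the rate to all 60 recorded trials. Write the signed error on trial t as e[t], and form the change e[t+1] − e[t] for each of the 59 successive pairs. Regress that change on e[t], including an intercept, and reverse the sign of the slope. Robust regression is a workable choice.

Early trials need separate treatment when a recording captures someone learning an unfamiliar gain. The rate is lower during that phase, probably because the mapping is still being acquired, and pooling it with later trials can confuse starting error with adaptation. Here, practice ends before recording begins, the gain stays the same, and the errors are level throughout. The whole recording is already a steady state, so trimming it would sacrifice data and remove no bias.

Interpretation takes the usual care. Errors that are merely independent noise give a rate close to one. Students should refit many random reorderings of their errors and avoid claiming correction if their own rate lies within the resulting range. They should then report the estimate from the complete recording.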